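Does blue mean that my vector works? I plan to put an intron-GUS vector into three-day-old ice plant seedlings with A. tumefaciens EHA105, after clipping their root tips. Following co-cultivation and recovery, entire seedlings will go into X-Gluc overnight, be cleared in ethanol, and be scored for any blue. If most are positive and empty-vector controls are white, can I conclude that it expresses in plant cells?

Best answer. Wounding one part raises the question of whether the response will turn up in another. With this strain it does: the cotyledons do most of the expressing and the roots stay unstained. That produces false negatives when someone keeps only the wounded organ.

You are inspecting every organ and accepting blue anywhere, so its position can't change your score. Bacteria can't splice the intron, and white controls would exclude background activity.

So yes, that result would support your conclusion. Stain the seedlings whole as planned, and report the number positive out of the total, alongside the controls.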